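When extra copies of a cloned gene cure a sick yeast strain, it is tempting to credit the normal protein. But a clone that ends inside the gene gives the protein a foreign tail, which can produce the cure for reasons unknown. A detection tag on that end can do likewise, seemingly confirming the mistake.

Researchers seeking receptors for the brain protein Tau face the reverse error. A labelling enzyme fixed to its front end can stop it binding cells, probably by masking a contact region. Fixed to the back end, the enzyme permits binding.

The mechanisms may differ, but each time a property of the altered molecule is assigned to the original. Consider a choice in antibiotic research.

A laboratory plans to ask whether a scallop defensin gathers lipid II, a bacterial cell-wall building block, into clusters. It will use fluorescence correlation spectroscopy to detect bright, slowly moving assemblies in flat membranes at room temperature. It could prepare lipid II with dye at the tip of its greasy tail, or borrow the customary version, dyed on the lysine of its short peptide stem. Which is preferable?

Either choice adds material to a small target, and added material can change how partners fit. The two dye sites are like Tau's two ends. If the defensin needs the stem, the customary probe could keep moving freely and suggest that nothing assembles. The yeast case adds that even a positive result needs an unlabelled comparison.

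The tail is the better starting point. In vesicle imaging, the lysine dye can hide clustering by a stem-binding fungal defensin, probably through interference, even though the lysine's side chain looks uninvolved. Whether this peptide behaves similarly needs checking. The laboratory should click the dye onto an azide at the tail's far end, leaving the sugars, pyrophosphate and stem untouched. It should then seek assemblies by atomic force microscopy, which needs no dye, in membranes with 1 mol% native lipid II and in controls without it.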